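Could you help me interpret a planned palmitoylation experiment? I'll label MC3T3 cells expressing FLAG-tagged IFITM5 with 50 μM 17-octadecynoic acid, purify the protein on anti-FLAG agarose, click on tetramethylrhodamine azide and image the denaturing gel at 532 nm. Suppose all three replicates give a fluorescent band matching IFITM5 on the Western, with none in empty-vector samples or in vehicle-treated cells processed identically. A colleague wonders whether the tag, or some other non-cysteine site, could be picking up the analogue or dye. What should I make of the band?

I start with what the scanner sees, which is rhodamine that stays with a protein through denaturing electrophoresis. The click reaction attaches that dye to an alkyne, so the band should mean that the analogue is covalently bound to something running where IFITM5 runs.

Could the dye attach on its own, to the tag or anywhere else? Click reagents do give some background, but vehicle-treated cells supply the same tagged protein to the same reaction. If direct dye attachment explained the band, that lane would light up too. A labelled host protein sticking to the beads should likewise appear in the empty-vector lane. A specifically bound partner would escape that control, but it would also have to co-migrate with IFITM5, which I think unlikely.

That leaves the analogue attaching somewhere other than cysteine, which neither blank excludes. FLAG, DYKDDDDK, has two lysines and a tyrosine, but it is a very hydrophilic sequence with no recognised acylation motif, and the free fatty acid is unreactive until activated. Lysine and serine acylation exist but are uncommon, and N-myristoylation needs an N-terminal glycine. To mislead me, such routes would have to supply essentially the whole band. IFITM5, meanwhile, has conserved membrane-adjacent cysteines, just the sort that palmitoyltransferases modify in this family. Without those being acylated, I would expect a Western band with little or no fluorescence.

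So I would read the band as fatty acylation of IFITM5, very probably S-palmitoylation, with the tag an unlikely contributor. It does not reveal which cysteines are modified or what fraction of the protein carries the label. To demonstrate the linkage directly, I would treat half a sample with neutral hydroxylamine, roughly 1 M for an hour, alongside a buffer control. I expect the fluorescence to largely disappear while the Western signal remains.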